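Mitochondria crowd the centre of a neuron's growing tip, and they pick up fluorescent DNase I, a stain intended for unpolymerised actin. The centre therefore probably reads too high. Washing soluble actin out of sister cells reveals how much staining remains without it.

A readout with several contributors overstates the one that we had in mind, and collecting more of it won't separate them. Carry that thought into photochemistry.

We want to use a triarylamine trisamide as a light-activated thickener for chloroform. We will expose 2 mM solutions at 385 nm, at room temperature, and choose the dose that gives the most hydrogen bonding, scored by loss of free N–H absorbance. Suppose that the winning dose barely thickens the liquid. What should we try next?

Our score is as unselective as the stain. Bonding removes free N–H absorbance, but so does the oxidation caused by the lamp, just as both actin and mitochondria contribute brightness. We may have selected the dose that oxidises best, and a longer exposure could improve the score without building anything.

The match stops at the remedy, because we have no washout that isolates the unwanted part. Nor can we deduct the radical percentage. A few radical cations per hundred molecules can change the spectra of several times as many, apparently by gathering neutral partners into mixed-valence aggregates.

So relabel each score as an upper bound on bonding, and repeat the dose series beside a dark control with the same history. Compare N–H loss with the EPR radical count and the absorption near 820 nm. If they move together, oxidation may explain the score. Give no credit for the bands at 3200 and 1566 cm⁻¹, which belong to oxidised species. Choose a dose only if 3290 and 1655 cm⁻¹ grow beyond the control and prompt scattering shows assembly.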